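Dear student,

Southern blots are meant to confirm that an engineered mouse gene has replaced the original. Yet a normal copy can survive beside it, unnoticed by either blotting or sequencing, because both examine local structure and the other chromosome supplies normal sequence anyway.

Similarly, mapping a protein's DNA binding sites by antibody capture can miss sites near gene starts, possibly because other machinery obstructs access. A second antibody survey tends to miss them too. In both fields, agreement comes from a shared blind spot.

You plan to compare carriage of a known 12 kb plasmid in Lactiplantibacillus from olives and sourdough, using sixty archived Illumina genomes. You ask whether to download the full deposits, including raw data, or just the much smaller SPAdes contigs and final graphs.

The smaller download offers two views of one simplified product, and whatever simplification removes is gone from both. The graph would second the contigs as sequencing seconds the blot, leaving you confidently undercounting carriers. In E. coli, SPAdes sometimes loses whole plasmids from both files despite reads sufficient to reconstruct them. For your genus that is a suspicion, which takes reads to test.

So fetch the full deposits. For each apparent negative, map trimmed reads against the plasmid plus that isolate's assembly. A missed carrier should show almost complete coverage, with depth relative to the chromosome like that of confirmed carriers. Where reads are unavailable, write "not detected in the assembly" and give prevalence as a minimum.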